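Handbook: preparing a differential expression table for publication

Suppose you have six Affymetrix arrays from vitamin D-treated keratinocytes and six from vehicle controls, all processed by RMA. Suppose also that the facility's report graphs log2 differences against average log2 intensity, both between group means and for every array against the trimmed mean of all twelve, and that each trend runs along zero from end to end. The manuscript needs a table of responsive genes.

Most people would begin with a moderated t test on the RMA values, and here that is right.

1. Read the group graph across its full range. RMA sometimes leaves log ratios that bow away from zero with intensity, and correcting that can enlarge a gene list or remove most of one chosen on significance alone. This trend stays on zero.
2. Read the twelve individual graphs as well, because opposing bows can cancel in a group mean while still raising replicate variance. These also stay on zero.
3. Add no further normalization. Bowed trends would call for subtracting a lowess curve from each array, fitted on a common set of rank-stable probe sets. Here there is no skew to subtract.
4. Compare vitamin D with vehicle and apply the Benjamini–Hochberg adjustment, because thousands of probe sets are being tested at once.
5. File the graphs with the analysis so that reviewers can see the basis for it. Publish the table of fold changes and adjusted p values from the standard RMA results.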